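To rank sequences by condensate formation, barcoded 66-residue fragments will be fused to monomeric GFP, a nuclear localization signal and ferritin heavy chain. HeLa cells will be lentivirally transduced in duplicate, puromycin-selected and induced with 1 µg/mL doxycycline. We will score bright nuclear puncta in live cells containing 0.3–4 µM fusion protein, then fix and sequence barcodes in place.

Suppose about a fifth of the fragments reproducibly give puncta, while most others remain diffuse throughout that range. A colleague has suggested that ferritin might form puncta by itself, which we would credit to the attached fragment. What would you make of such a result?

Scoring puncta with a fluorescent tag ordinarily relies on the tag being small and not self-associating. Ferritin does assemble, so your colleague's question is reasonable, but it forms closed, soluble 24-subunit cages about 12 nm across. Your range corresponds to roughly 12–170 nM cages, which should look like diffuse fluorescence. Bright puncta require many cages to cluster.

Your library already tests whether they do so unaided. Every construct carries the same ferritin, GFP and localization signal, so scaffold-driven puncta should appear with most fragments at comparable expression. Instead, most stay diffuse up to 4 µM. The alternative would require most unrelated fragments to suppress clustering, which is unlikely. A fragment-free construct would confirm this simply.

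The scaffold does limit how far the result generalizes, because displaying up to 24 copies amplifies weak interactions. That is its purpose here, and all fragments receive the same help.

I would read the reproducible fifth as real, sequence-dependent promoters of condensation on this scaffold, and rank them by the concentration at which puncta appear. They need not condense as isolated monomers, and some may rely on nuclear partners, but ferritin alone does not explain the pattern.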